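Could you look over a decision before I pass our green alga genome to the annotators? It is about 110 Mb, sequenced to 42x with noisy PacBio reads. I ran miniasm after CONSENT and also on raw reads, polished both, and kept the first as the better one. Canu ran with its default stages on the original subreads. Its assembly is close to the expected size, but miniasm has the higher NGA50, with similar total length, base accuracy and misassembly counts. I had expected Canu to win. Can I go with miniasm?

Yes, send the miniasm assembly for annotation. I would distrust a poor Canu result if CONSENT had stood in for Canu's correction stage, because that substitution can shatter an assembly of this size and leave it far too short. Your run began with the original subreads and did its own correction, so there is nothing to redo. Its full length fits that reading. Miniasm can beat a properly run Canu on real reads, and you have already compared both miniasm routes and checked accuracy. Take the ranking at face value.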